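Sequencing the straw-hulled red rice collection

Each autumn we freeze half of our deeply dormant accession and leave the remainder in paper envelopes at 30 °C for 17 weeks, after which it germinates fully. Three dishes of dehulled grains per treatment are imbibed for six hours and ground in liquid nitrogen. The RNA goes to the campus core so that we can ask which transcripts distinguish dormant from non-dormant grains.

1. Write down separate RNA Integrity Number (RIN) targets: 8 to 9 for freezer grains and 6 to 7 for envelope grains. Afterripening can depress RIN in fully germinable seed, and six hours of imbibition will not reverse it.
2. Verify both targets with simultaneous trial extractions, as they are provisional for any new harvest.
3. Have the core approve scores around 6 and a single tolerant kit. Otherwise, every non-dormant dish may fail its check.
4. Log a reproducible gap as a treatment effect. Regrinding is unlikely to remove it, and adjusting it away can also remove the dormancy signal it accompanies.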